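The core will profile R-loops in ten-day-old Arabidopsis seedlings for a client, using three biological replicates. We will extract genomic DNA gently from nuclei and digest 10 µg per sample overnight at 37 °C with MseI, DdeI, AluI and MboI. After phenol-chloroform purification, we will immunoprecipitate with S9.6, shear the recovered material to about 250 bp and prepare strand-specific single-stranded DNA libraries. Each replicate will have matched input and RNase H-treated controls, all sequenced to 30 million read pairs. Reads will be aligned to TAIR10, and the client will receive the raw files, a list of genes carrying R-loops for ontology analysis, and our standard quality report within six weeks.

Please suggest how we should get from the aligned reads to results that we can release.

Nuclei prepared from green seedlings usually bring some chloroplast and mitochondrial DNA with them. Both genomes are present in many copies and form real R-loops, so S9.6 will recover them and RNase H will remove the signal, exactly as for a good nuclear peak. Those reads can then align to organellar sequence inserted in the nuclear chromosomes, especially the large mitochondrial insertion near the chromosome 2 centromere. Input corrects for abundance, but cannot tell where an enriched hybrid originated. The risk is a gene list that yields convincing photosynthesis or respiration terms from carried-over DNA. I can't predict the amount, but a few dozen functionally related genes could be enough.

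Other concerns seem adequately covered. S9.6 can bind double-stranded RNA, but that should contribute little to a DNA library, and the RNase H controls test hybrid dependence. Four frequent cutters should give adequate resolution for gene assignment, with matched inputs reflecting fragmentation bias. Thirty million pairs is ample for this genome unless organelles take most of them.

I would use a standard analysis with explicit handling of organellar sequence. Keep both organellar genomes in the TAIR10 reference so their reads are not forced onto nuclear copies, remove duplicates, and retain confidently mapped pairs on chromosomes 1 to 5 for normalization. Split by strand, call peaks against matched input with MACS2, and keep those present in at least two replicates and clearly reduced by RNase H. Before assigning genes, exclude peaks over nuclear segments that closely match either organellar genome, listing them separately as ambiguous. Release the raw files and filtered gene list, with eligible nuclear genes under the same mask as the ontology background, and give the organellar fraction and remaining nuclear depth in the quality report.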